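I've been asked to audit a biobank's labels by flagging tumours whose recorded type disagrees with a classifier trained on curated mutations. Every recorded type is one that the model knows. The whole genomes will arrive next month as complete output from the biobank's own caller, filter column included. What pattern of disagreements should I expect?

Unfamiliar cancers won't explain disagreements on correctly labelled samples, since the model covers all the recorded types.

But I'd be treating a model's disagreements as independent accidents, when all its inputs share one source of error. A fault that recurs in a particular context probably nudges every prediction the same way.

So if this caller repeats one false substitution, I should expect too many disagreements, perhaps converging on a few predicted types. I could end up accusing the biobank of swapping perfectly good samples.

A single artefact can be responsible for most of the loss on unfiltered calls, even four-fifths, though I can't assume that share here. I'll score complete and passing calls with the same model. If there's a gap, I'll find which of the 96 classes are overrepresented in failed calls across unrelated types, inspect them for repeats, and remove each alone. A dominant one should restore most of the agreement, in held-out tumours too. The audit itself will use fully filtered calls.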